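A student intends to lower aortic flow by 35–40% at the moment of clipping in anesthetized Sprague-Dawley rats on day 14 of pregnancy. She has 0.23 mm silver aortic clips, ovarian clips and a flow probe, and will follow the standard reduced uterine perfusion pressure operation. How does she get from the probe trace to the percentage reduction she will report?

A downstream probe reads baseline flow, B, and then the flow that passes the clip, C. The fractional reduction is therefore 1 − C/B, and her target requires C/B = 0.60–0.65. A 0.23 mm clip initially leaves about 0.15, an 85% reduction, so she needs a wider gap. Surgical experience offers about 0.43 mm as a first guess. Under steady anesthesia, she should average B over ten minutes and C over five, then adjust the gap until the ratio fits. Since widening may forfeit hypertension, she should recheck blood pressure and report it with the measured reduction.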